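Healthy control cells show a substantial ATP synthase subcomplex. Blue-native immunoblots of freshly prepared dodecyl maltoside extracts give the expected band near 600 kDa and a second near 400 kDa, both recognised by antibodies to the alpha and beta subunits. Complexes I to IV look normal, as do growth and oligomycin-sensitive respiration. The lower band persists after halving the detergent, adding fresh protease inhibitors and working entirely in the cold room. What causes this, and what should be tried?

The lower band is most likely F1, possibly with its c-ring, released during electrophoresis. Coomassie can destabilise detergent-solubilised ATP synthase, and none of your changes addressed the dye.

- Test this first by running one extract on both blue-native and high-resolution clear-native gels. For the latter, omit Coomassie and use 0.05% deoxycholate and 0.01% dodecyl maltoside in the cathode buffer. If the band disappears, switch to clear native.
- If it persists, dodecyl maltoside itself may be responsible. Try digitonin at 4 to 6 g per gram of protein, counting dimers as assembled.
- If it survives both changes, it may be a real pool of free F1, which normal respiration does not exclude. Probe for IF1, which often accompanies it, and treat that level as your control baseline.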